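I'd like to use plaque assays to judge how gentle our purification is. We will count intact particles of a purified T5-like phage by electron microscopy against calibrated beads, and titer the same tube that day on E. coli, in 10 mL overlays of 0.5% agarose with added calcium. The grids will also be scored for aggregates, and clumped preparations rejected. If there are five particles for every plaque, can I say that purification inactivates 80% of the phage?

Most people would first ask whether several particles were clumping to make one plaque, but your screening of the grids covers that. I am more concerned that you are dividing a direct count by one that requires growth through a gel, and assigning the whole gap to the sample.

The firmer the matrix, the fewer infectious particles tend to show up as visible clearings. Restricted movement is probably responsible, although that explanation is an inference. Whatever the matrix hides gets recorded as dead.

Your microscope count escapes this loss, while your plaque count in 0.5% agarose could be about fourfold below what a softer overlay gives. That would explain most of a fivefold gap, and you might redesign a purification that does little harm.

Use ordinary agar at 0.3% over a 1.5% base. Merely diluting the agarose isn't enough, because even at 0.3% it can yield plaques half as wide as agar does, with lower counts. Nor is conventional 0.5–0.75% agar, which can undercount severalfold. Titer the preparation in 0.2%, 0.3% and 0.5% agar, with duplicate plates on three occasions, and look for the point where the count levels off. Even that plateau may miss some infectious particles, so to assess purification itself, compare particle-to-plaque ratios before and after it, using one fixed overlay from the plateau.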